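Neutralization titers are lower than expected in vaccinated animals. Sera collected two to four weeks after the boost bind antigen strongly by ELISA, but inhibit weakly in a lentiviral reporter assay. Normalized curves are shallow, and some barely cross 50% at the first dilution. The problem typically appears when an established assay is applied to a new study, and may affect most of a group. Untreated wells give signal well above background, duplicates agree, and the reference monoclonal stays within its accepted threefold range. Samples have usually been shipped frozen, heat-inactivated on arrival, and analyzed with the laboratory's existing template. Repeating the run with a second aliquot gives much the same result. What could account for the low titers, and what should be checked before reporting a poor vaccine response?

The likeliest explanation is that the sera really do neutralize these particles weakly, either because the particles do not match the vaccine or because much of the antibody is non-neutralizing. Good duplicates and a repeatable result argue against pipetting error, but not against a setting carried over from the previous study.

Start by comparing the strain on the particles with the immunogen and ELISA antigen, since a broadly reactive monoclonal can pass despite a mismatch. If they differ, retest with matched particles. Then recalculate a few curves from raw counts, checking the template's plate map, dilution factors and control wells. Particles without serum should define 0% inhibition and cells alone 100%. Constrain the fit to those limits, and report curves that never reach 50% as below the starting dilution.

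If the template divides by a VSV-G standard, check that its raw signal stays flat across dilutions. Ferret sera can inhibit VSV-G even after heat inactivation, and dividing by a reduced signal makes neutralization look weaker. If it dips, normalize to no-serum wells or validate another envelope, starting with RdPro (derived from RD114) for ferrets.

Next, consider lost sensitivity. Excess particles or high receptor expression can depress titers while the monoclonal stays within a threefold window, so look for drift in its IC50 after a change of lot or cells. Serum can also enhance transduction and mask inhibition. If pre-immune serum lifts the signal above untreated wells, normalize to matching dilutions of it.

One experiment separates most of these possibilities. Run a few study sera, their pre-bleeds and a known neutralizing polyclonal serum on low-passage cells, using the usual particle input and a fivefold lower one. Include a control envelope suited to the species, such as VSV-G for mice or RdPro for ferrets, since weak inhibition may be nonspecific. A marked rise in titer at lower input suggests excess particles, while a weak positive serum at both inputs points to the cells or particle lot.

If the positive serum performs normally and the study sera stay weak against matched particles, report strong binding with low neutralization. An ELISA using natively folded antigen with a different tag can reveal responses to tags or denatured protein, and testing a subset against live virus is worthwhile before abandoning a candidate.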